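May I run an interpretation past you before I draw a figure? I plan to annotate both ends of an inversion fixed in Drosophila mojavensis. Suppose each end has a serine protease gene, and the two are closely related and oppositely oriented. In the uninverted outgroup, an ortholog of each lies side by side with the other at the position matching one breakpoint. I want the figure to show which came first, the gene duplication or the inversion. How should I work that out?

Most people would compare the carrier with the outgroup and take the simplest history that explains both, and here that gives the right answer.

That comparison misleads when the outgroup has a single copy. It then looks as though the inversion made the second copy, although in Drosophila the gene can have duplicated earlier, with the inversion later breaking between the two. Your outgroup has an ortholog of each protease, next to one another, on a chromosome that lacks the inversion. The pair therefore already existed when the lineages separated, and the order of events can be read directly.

Draw three stages. Begin with one ancestral protease gene. Show it duplicating into an adjacent pair before the outgroup branches off. Then, on the branch leading to D. mojavensis, place one inversion breakpoint between the two genes, so that one stays put and the other is carried to the far end.

Put the outgroup's arrangement alongside the middle stage, and state in the legend that the duplication came first and the inversion split the pair.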